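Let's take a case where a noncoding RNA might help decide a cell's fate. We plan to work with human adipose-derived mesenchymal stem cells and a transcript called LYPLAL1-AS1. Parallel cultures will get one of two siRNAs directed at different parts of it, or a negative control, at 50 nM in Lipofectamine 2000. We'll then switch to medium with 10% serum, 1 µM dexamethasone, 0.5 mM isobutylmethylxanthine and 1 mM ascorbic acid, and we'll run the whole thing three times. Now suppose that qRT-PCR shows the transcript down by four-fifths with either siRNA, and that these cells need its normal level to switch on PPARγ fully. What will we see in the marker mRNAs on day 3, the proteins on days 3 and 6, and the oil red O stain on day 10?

The main race is between fading knockdown and commitment to fat. PPARγ induction occurs over roughly the first two to four days, while siRNA silencing typically lasts five to seven, and longer in dense, slowly dividing cultures like these. The knockdown should therefore cover the decision, and late recovery would leave little time to catch up on lipid.

Your medium lacks added insulin or a PPARγ agonist, so differentiation may be modest. However, 1 µM dexamethasone is roughly a hundred times its receptor's dissociation constant, 0.5 mM IBMX is a standard effective dose, and serum supplies some IGF and fatty acids. With regular feeding, controls should differentiate enough to reveal a deficit.

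Off-target silencing is possible at 50 nM, but two different sequences would both have to impair adipogenesis by accident, which is much less likely than their shared 80% knockdown doing so.

With either siRNA, expect lower PPARγ mRNA on day 3, along with lower C/EBPα and downstream markers such as FABP4 and LPL. The corresponding proteins should be reduced on days 3 and 6, more clearly on day 6 once the control bands strengthen. On day 10, expect fewer lipid-filled cells and weaker oil red O staining, reflecting reduced but not abolished differentiation.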